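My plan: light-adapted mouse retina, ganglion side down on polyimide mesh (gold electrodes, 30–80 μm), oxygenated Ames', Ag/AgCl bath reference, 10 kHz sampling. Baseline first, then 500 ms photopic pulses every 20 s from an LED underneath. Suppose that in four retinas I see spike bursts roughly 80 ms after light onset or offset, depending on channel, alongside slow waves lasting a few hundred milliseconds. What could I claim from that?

Let's follow the light upward. It meets the mesh before the retina, so we should ask whether illuminated gold, or the LED's switching current, could generate the signal. Such artefacts begin essentially at the light edge, and filtering can make them look spiky. But our bursts arrive roughly 80 ms later, which is 800 samples, whereas ordinary spike-filter ringing lasts a few milliseconds. An artefact would also struggle to produce trains of spikes at onset on some channels and at offset on others.

Next the light reaches the photoreceptors, and the signal passes through bipolar cells to ganglion cells. Phototransduction and synaptic transmission take several tens of milliseconds under photopic conditions, and the circuit splits into ON and OFF pathways. That gives us both the delay and the channel differences. The ganglion cells lie against the gold, where electrodes of 30–80 μm can each collect from several cells, so we should call this multiunit activity unless sorting isolates single units.

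Finally, we split the voltage into fast and slow bands. Could the slow part come from electrode heating or light on the Ag/AgCl reference? A contribution is more plausible here, but it should start at the light edge, and a reference signal would be nearly identical across channels. Delayed waves lasting a few hundred milliseconds alongside real spikes are just what we expect from summed retinal currents, so that is the likelier source.

We can therefore claim that the mesh records light-evoked ganglion cell spiking with ON and OFF responses at physiological latency in four retinas, together with slow waves consistent with local field potentials or a local electroretinogram. We haven't established finer cell types, the waves' cellular origin or long-term performance. A tissue-free flash recording would measure any optical contribution to the waves, and synaptic blockers would help assign their origin, but the spike interpretation already stands.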